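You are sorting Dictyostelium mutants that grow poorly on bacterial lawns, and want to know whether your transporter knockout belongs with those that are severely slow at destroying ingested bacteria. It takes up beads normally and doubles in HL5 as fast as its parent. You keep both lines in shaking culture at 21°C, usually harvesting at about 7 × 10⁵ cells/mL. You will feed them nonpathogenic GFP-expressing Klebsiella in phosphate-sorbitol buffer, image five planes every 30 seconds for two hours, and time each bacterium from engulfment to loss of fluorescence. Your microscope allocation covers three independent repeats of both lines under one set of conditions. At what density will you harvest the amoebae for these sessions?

Your two lines double at the same rate in HL5, and 7 × 10⁵ cells/mL is comfortably within exponential growth for a shaking culture. They should therefore reach the microscope in comparable condition, which makes your usual density the natural choice.

Still, imagine that the movies put the knockout in the wrong class and the harvest was to blame. The likeliest route would be through secreted factors. Growing amoebae sense their own density and gradually adjust gene expression, including that of some lysosomal enzymes. If the parent killed slowly at your density, or the mutant partly compensated, the gap between them could narrow.

How plausible is that here? Those adjustments should matter most as cultures become crowded and approach starvation, and yours are several times below saturation. You are also looking for a severe defect. A modest shift in killing time could hide a subtle phenotype, but it is unlikely to make a badly impaired mutant resemble its parent. Harvesting much thinner would move you away from the conditions in which you know these lines, with no particular reason to expect a clearer answer.

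Could poor uptake mislead you? Bead uptake is normal, and you start each clock at engulfment, so slower feeding should not register as slower killing. Two hours in buffer will begin to starve the cells, but both lines get the same exposure. Bleaching is also shared, and should be distinguishable from the fairly abrupt disappearance of one bacterium among bright neighbours.

The end of the movie matters more. A very slow mutant will leave many bacteria still fluorescent, and discarding those would make it look faster than it is. Splitting your three repeats between densities would also cost you the replication needed to trust any difference.

Harvest both lines at about 7 × 10⁵ cells/mL for all three sessions. Run parent and knockout on the same day each time, and keep bacteria that are still fluorescent in the survival curves, counted as surviving until their last observation. I am fairly confident that this will reveal a severe defect if there is one, though it would not exclude a mild one.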